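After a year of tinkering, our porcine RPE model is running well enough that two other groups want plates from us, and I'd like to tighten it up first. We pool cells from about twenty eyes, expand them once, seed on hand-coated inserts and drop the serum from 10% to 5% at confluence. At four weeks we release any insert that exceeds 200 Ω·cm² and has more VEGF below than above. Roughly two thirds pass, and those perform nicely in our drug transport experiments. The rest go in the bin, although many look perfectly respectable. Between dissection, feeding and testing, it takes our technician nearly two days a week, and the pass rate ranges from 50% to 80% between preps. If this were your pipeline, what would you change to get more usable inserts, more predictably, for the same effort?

I'd look at the release test first, because you may be binning good inserts. On coated inserts, well-polarised RPE can give level or apically higher VEGF over a few hours, possibly because the coating retains basal VEGF. Collect for about 24 hours, though that may not remove the effect, and use total amounts rather than concentrations.

Sort your recent failures into low TEER, VEGF only, or both. Then run a dozen respectable rejects beside passing inserts, using fluorescein permeability and your usual reference drugs, and stain cross-sections for BEST1. Basolateral over apical intensity should exceed one. If the VEGF-only failures do equally well, release on TEER and appearance, and check BEST1 on three or four inserts per prep. Keep individual VEGF testing if a recipient studies secretion. Healthy porcine inserts often fall below 200 Ω·cm², so let the permeability results set that cutoff too.

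If low TEER dominates, the swing between preps points to the starting cells. Fix the time from slaughter to isolation, keep eyes cold, and standardise digestion and viable seeding density. Expand the twenty eyes as four or five smaller pools, discarding any that look fibroblastic before combining them. Coat from one master mix, and reserve a single serum lot.

The biggest labour saving would probably be a frozen bank. Freeze cells after the existing expansion, qualify one vial per lot, and thaw directly onto inserts to avoid an extra passage. Compare fresh and frozen cells from the same prep before switching. If freezing costs too much barrier function, use fewer, larger fresh preps.

The one culture change I'd test is dropping to 1% serum at confluence, which is widely used for porcine RPE and limits overgrowth by contaminating cells. Split three preps between that and your current 5%, and adopt it only if yield improves with transport unchanged. Your model already works, so leave the rest alone.

Add TEER readings at weeks two and three, at a consistent temperature and time after feeding. These will show which inserts can be dropped early, while borderline ones still climbing at four weeks deserve another week or two. Until yield settles, promise plates on the basis of 50% passing, and do a trial delivery with TEER rechecked after two days of recovery.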